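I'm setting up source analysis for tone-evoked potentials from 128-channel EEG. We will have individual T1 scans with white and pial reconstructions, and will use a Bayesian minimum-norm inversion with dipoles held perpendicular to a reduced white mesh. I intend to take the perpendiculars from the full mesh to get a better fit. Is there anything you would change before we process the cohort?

First compare three orientations on a few participants, at identical white vertices: decimated normals, full-resolution normals and link vectors. For links, keep white and pial vertices paired during decimation and normalize each pial-minus-white difference to unit length. Recompute lead fields for each model.

In clean, evoked head-cast MEG with an empirical Bayesian beamformer, finer white normals barely help, while links improve fit, possibly by tracking cortical columns. Your EEG could rank them differently.

Count free-energy gains and losses exceeding 3 against decimated normals. Adopt whichever method wins consistently, and failing that, keep your existing orientations.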